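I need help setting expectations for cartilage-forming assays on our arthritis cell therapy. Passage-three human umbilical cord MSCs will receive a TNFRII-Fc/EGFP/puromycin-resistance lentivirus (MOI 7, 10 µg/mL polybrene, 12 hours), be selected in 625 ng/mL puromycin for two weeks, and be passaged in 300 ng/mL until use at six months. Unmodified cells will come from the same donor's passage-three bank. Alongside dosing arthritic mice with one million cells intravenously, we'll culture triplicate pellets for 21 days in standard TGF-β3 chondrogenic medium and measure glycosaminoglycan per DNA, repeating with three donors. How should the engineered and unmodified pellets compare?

The standard pellet assay was developed with early-passage bone marrow MSCs and relies on cells that can condense, survive and mount a strong matrix response to TGF-β3. Cord MSCs often respond more modestly even when young, so the unmodified pellets may set a fairly low baseline.

One possible concern is the engineering itself. Polybrene can slow MSC proliferation, and selection can narrow the population, but transduction at this MOI generally leaves differentiation capacity intact. TNFRII-Fc should neither block TGF-β3 signalling nor provide much benefit in medium without added TNF. These factors alone would predict broadly similar pellets.

The much larger difference is culture age. The engineered cells will have been passaged for six months, while the controls come from a passage-three bank. At roughly one or two passages a week, that adds about 25 to 50 passages, or several dozen population doublings if growth continues. This approaches or exceeds the usual replicative lifespan of primary cord MSCs, and chondrogenic capacity typically declines well before growth stops. Puromycin maintains resistance without preserving potency, and EGFP and MSC surface markers can persist in cells that differentiate poorly. Normalising to DNA corrects for cell number, but cannot correct for this ageing, which will recur with every donor.

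The engineered pellets should therefore be smaller or less cohesive, with clearly lower glycosaminoglycan per DNA, although a weak control response could compress the gap. Some cultures may senesce before six months. The deficit would most likely reflect prolonged expansion and could not be assigned to TNFRII-Fc. To test the modification, cells should be banked and assayed soon after selection, alongside unmodified and control-vector cells matched for population doublings. That early bank is also the better source for the mice, since enlarged, senescent MSCs tend to be less potent and lodge more readily in the lungs.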